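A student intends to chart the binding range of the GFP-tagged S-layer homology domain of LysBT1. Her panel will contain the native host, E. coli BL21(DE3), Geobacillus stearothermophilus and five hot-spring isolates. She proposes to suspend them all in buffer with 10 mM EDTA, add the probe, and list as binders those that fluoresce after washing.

Question 1. Which organisms will her list wrongly omit?

It will omit BL21(DE3) and G. stearothermophilus. Both label when untreated and go dark in 10 mM EDTA. The host stays bright, so her positive control will give no warning. Any of the isolates might be missed too.

Question 2. How should she redesign the experiment?

She should test every washed, exponential-phase culture both with and without 10 mM EDTA. Each portion receives 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C. After washing twice, she photographs intact cells at one exposure, including a GFP-only control. An isolate has no detectable binding only when both portions are dark and the host labels.

Question 3. What may she conclude if an isolate labels only when untreated?

She may conclude that EDTA hides its binding. Whether a ligand was removed or necessary cations were sequestered remains unresolved. She should report EDTA-sensitive binding, and claim specificity only if 0.16 µM of the binding-site mutant R240A fails to label those untreated cells.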